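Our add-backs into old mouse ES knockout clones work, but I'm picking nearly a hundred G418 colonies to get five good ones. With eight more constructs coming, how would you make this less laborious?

I'd make drug resistance depend on expression of your gene. Put each cDNA in a CAG-driven IRES-puro cassette within a piggyBac vector, and work with pools. Your low yield most likely comes from a separate neo cassette that survives while the cDNA is broken or silenced, particularly if it is driven by CMV, which performs poorly in ES cells.

First check how the knockouts were made, because many old alleles still carry neo, and sometimes puro or hygro on the second allele. Plate untransfected cells in G418 and your intended drug for a week. If they survive G418, that explains much of the picking. Blasticidin is a good substitute if puro is taken, and any feeders must resist the drug too.

For each construct, lipofect one well of a six-well plate with about 2 µg of DNA, at roughly 3:1 transposon to transposase. Start puromycin after 48 hours, usually at 1 to 2 µg/ml depending on your kill curve, and select for about a week. Make two or three independent pools, include an empty vector, and compare with wild type by western blot and immunostaining. If you need clones, six to twelve per construct should usually do. If expression is too high, cut the transposon DNA five- to tenfold or use PGK.

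If the eight constructs are mutants that need comparing at matched levels, I'd use Cas9-assisted targeting to Rosa26 instead. It costs some junction PCRs, but a dozen or two colonies usually gives several correct clones. If the protein is toxic or drives differentiation, use a doxycycline-inducible piggyBac vector. Getting far fewer colonies with the cDNA than with empty vector is the clue.

Should you have to keep the existing plasmids, linearize in the backbone, pick into 96-well plates, and freeze one replica while staining the other, so you only expand positives. Whichever route you choose, try the wild-type cDNA before recloning all eight.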